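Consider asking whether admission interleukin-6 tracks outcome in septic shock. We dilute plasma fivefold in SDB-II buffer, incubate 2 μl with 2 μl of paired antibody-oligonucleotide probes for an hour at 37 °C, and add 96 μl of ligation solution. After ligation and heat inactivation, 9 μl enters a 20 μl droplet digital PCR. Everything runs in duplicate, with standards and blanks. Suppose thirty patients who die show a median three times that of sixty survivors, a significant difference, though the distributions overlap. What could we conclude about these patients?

The first thing I would ask is whether septic plasma behaves like the clean standards against which it is read. Proximity ligation relies on free antibody binding and uninhibited enzymes, and these samples can carry haemoglobin, bilirubin and heparin. However, your plasma is diluted tenfold at binding, 250-fold at ligation and about 550-fold in the PCR, which receives only 0.036 μl of it. Endpoint droplet counting also tolerates moderate losses of amplification efficiency. Some matrix effect on binding could remain, but to create your result it would have to suppress recovery about threefold more in survivors than in those who die. That is implausible, especially since the sicker patients should have the more troublesome plasma.

The method also relies on probes being in excess, and septic shock can produce far more interleukin-6 than ordinary plasma contains. With too much antigen, the two probes land on separate molecules and the signal falls. Yet even 10 ng/ml in plasma becomes only about 50 pM during incubation, below typical probe concentrations of roughly a few hundred picomolar. A few extreme patients could read low, which a further dilution would reveal, but they would hardly move the medians and would tend to shrink the difference.

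You could conclude that, in this cohort, higher admission interleukin-6 is associated with death, with a median about three times as high in those who died. The overlap means that a single value will not cleanly identify who will die. The result does not show that interleukin-6 causes death or adds information beyond lactate and organ failure scores, but it does support your proposal that it tracks outcome.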